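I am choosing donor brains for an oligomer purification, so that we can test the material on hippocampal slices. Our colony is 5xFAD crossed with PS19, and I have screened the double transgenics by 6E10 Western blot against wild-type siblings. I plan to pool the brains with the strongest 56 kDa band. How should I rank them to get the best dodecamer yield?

First screen PS19-only siblings on the same gel, matching age, region and extraction. These mice have no human APP, yet can show a 6E10 band around 55 kDa, so your ranking might select for tau. Wild-type siblings cannot reveal this because they lack both proteins. Confirm with a human tau blot that the controls contain at least as much tau as your donors. If they show the band, and it requires the primary antibody, postpone pooling. Tau cross-reaction remains unproven, so test whether tau immunodepletion, compared with mock depletion, removes your band.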